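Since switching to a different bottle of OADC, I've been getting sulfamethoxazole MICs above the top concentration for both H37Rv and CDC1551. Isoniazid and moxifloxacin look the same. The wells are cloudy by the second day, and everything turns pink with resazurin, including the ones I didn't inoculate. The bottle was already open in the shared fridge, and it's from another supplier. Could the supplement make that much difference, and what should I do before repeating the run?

This is almost certainly contamination, most likely from the opened OADC. Uninoculated wells shouldn't turn pink, and TB doesn't cloud wells in two days. The run is invalid for all three drugs.

- Quarantine the bottle, warn its other users, and discard the plates and medium as TB waste.
- To confirm the source, incubate broth alone, with suspect OADC and with unopened OADC at 37°C for 48 to 72 hours, and streak the suspect bottle on blood agar. If all stay clean, check the water, drug stocks and reservoirs.
- Restart from frozen stocks if your cultures touched that medium.

Repeat with unopened OADC, preferably from your original supplier, and fresh drug dilutions. Make your own single-use aliquots, and check the uninoculated wells on day two.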